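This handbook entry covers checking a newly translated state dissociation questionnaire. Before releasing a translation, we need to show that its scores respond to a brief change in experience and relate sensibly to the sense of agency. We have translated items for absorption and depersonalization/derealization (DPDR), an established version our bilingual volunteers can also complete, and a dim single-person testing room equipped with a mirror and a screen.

Most people would first compare mirror gazing with a calm nature film. However, passive viewing in such a room raises absorption generally, and raises DPDR in average and high trait dissociators. The groups move together, and a sound translation can look insensitive.

1. Give the control group a neutral factual article to read until told to stop, with the same room, lighting and duration as the mirror group. This matters most, because active reading appears to leave DPDR largely unchanged. Use a film only as an extra arm.

2. Obtain trait dissociation scores on a different day, so that the session cannot color them.

3. Administer both versions at baseline, after induction and after any outcome task. Keep the subscales separate, since reading can raise absorption and a total would blur the distinction.

4. Start the outcome task immediately and keep it short, because the state may wear off within about ten minutes.

5. Write down predictions, so that expected patterns are not blamed on the translation. Average and high dissociators should gain absorption everywhere, but DPDR mainly with the mirror or film. Low dissociators may show no DPDR change. Skip suggestions of facial illusions, which bring no reliable benefit.

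6. Fit a repeated-measures model of condition × time × trait, since responses depend on disposition. Contrast reading with all inducing arms, then film with mirror, to separate the presence of an induction from its strength.

7. Examine the readers' own DPDR change at low, average and high trait levels on the established version. If it rises, a missing group difference does not condemn the translation. Evidence for reading is sparse and does not extend to patients.

8. Assess agency by both questionnaire and an implicit timing task. High dissociators may report low agency even after reading, whereas timing seems less tied to traits, although its support is modest.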